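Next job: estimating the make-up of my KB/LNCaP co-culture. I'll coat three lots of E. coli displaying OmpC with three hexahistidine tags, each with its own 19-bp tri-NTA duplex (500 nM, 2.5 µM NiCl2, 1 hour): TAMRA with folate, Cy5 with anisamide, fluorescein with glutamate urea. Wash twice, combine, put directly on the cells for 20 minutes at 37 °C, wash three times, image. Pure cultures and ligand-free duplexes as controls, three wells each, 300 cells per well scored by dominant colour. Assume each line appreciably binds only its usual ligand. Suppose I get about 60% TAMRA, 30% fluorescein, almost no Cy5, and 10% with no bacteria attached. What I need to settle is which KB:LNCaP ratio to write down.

Write down KB:LNCaP of about 2:1, or roughly 67% and 33% of the identified cells, with 10% of all cells unassigned.

Folate directs the TAMRA bacteria to the folate receptor on KB, and glutamate urea directs the fluorescein bacteria to PSMA on LNCaP. Anisamide targets sigma receptors and is neither line's usual ligand, so the near absence of Cy5 fits.

The coats are noncovalent, so could they swap between bacteria once the lots are combined? That would have to be extensive to change a cell's dominant colour. Tri-NTA holds His tags with roughly nanomolar affinity, neighbouring tags favour rebinding, free duplex has been washed out, and a 19-bp duplex should stay paired for 20 minutes at 37 °C. Extensive swapping would also bring Cy5 onto the bound bacteria and give mixed colours on the pure cultures.

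The bare cells stay out of the ratio. If all belonged to one line, the limits would be 1.5:1 and about 2.3:1, so 2:1 is a fair summary of the culture at imaging.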